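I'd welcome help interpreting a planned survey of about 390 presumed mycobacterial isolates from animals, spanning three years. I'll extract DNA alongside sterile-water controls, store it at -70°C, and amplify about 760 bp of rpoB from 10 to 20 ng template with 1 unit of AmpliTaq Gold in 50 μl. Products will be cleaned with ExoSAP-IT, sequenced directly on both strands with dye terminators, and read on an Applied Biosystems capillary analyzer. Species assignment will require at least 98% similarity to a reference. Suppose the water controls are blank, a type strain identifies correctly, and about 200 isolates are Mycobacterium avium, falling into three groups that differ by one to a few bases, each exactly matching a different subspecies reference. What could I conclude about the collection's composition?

With groups separated by so few bases, the first thing to consider is whether the method could create the differences. AmpliTaq Gold does not proofread, but 10 to 20 ng of mycobacterial DNA contains roughly two to four million genomes. Even a first-cycle error would occupy a minute share of the product, and direct sequencing reads the consensus. Base-calling errors are checked by the opposite strand. Neither process would repeatedly sort 200 isolates into three patterns that each match a known reference.

Carryover could produce repeated identical sequences, but it would have to compete with that abundant template. Your blank water controls and correctly identified type strain give no reason to suspect it, and substantial mixtures would generally show as double peaks at the discriminating positions.

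The remaining question is resolution. The 98% threshold only establishes the species, since M. avium subspecies are all much more alike than that. Your subspecies assignments rest on the exact matches at the variable positions, which are useful markers in these closely related lineages. Very close relatives, particularly subspecies avium and silvaticum, may share a sequence, so that distinction would need another marker if it matters to you. It would not undo the three groups.

You could reasonably conclude that about half the collection, roughly 200 of 390 or 51%, is M. avium, comprising three real rpoB sequence types corresponding to the three matched subspecies. Report the number in each as identified by partial rpoB sequencing, ideally by host and year. Those proportions describe the isolates submitted and successfully cultured, so they are not prevalence estimates for the animal populations, and isolates sharing a sequence need not be the same strain.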